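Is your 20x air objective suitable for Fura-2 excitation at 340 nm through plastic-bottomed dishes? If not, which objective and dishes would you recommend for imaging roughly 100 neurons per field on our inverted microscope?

Probably not through standard plastic, which attenuates 340 nm light, adds background fluorescence and is too thick for most high-aperture objectives. I can't confirm the objective without its model number, but many ordinary 20x lenses also transmit poorly at 340 nm, so check the transmission curve.

I would use the following:

- Choose a UV-transmitting 20x dry objective of about 0.75 NA, such as the Nikon S Fluor, Zeiss Fluar or Olympus UApo/340, to match your microscope.
- Use 35 mm dishes with No. 1.5 glass bottoms, such as those from MatTek or ibidi, coated with poly-D-lysine and laminin. Coverslips in a perfusion chamber are cheaper for large numbers.
- Check your field size. A 13 mm square sensor covers about 0.65 mm per side at 20x, so 100 neurons requires roughly 240 per square millimetre. Seeding in a small central droplet helps. For sparse cultures or a smaller sensor, a UV-transmitting 10x of about 0.5 NA gives four times the area.

Before buying, image Fura-2-loaded cells on glass with your current lens and apply 50 mM KCl. After background subtraction, the 340 nm signal should rise as the 380 nm signal falls. If 340 nm is barely above background, check the lamp and illumination optics too. If you must keep plastic, use Fluo-4 with a long-working-distance objective, accepting the loss of ratiometric measurement.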